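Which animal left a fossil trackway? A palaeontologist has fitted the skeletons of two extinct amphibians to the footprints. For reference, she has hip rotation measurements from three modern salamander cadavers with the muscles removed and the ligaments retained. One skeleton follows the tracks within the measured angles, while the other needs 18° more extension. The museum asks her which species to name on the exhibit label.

Keep both candidates, and compare their strides with X-ray poses of walking salamanders.

**Why doesn't 18° eliminate one?** Living hips can pass carefully measured cadaver limits by about that much, and cadavers may disagree by twice as much. Evidence is sparse, so check the spread among her three.

**Is the other candidate confirmed?** No. Its stride may use poses that are passively reachable but never adopted in walking.

**What should the label say?** It should allow either trackmaker, unless further evidence, such as bones having to overlap or dislocate, removes one.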